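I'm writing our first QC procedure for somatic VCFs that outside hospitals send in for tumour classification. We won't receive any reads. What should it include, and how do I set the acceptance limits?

I'd use hard rejections for identity and format errors, and review flags for unusual biology, since real tumours vary enormously.

1. Require a submission form giving sample IDs, assay, genome build, caller and filters, fixation, prior treatment, purity, depths, contamination estimate and tumour-normal concordance. You can't verify most of these without reads.
2. Reject malformed or truncated files, checksum failures, reference allele mismatches, ambiguous sample columns and assays your classifier wasn't validated for.
3. Normalise with bcftools norm, remove duplicates and keep PASS calls, requiring allele depths.
4. For genomes, start by flagging tumour depth below 30x, normal below 20x, purity below 20%, contamination above 2%, or fewer than 500 SNVs.
5. Flag more than about 5 to 10% overlap with common gnomAD SNPs, empty autosomes, or heavy variant sharing with another submission.
6. Review spectra and allele fractions. Excess low fraction C>T suggests formalin damage, and C>A suggests oxidation.
7. Record accept, review or reject, with a reason, and allow an indeterminate classification.

Treat those numbers as provisional. Run 50 to 100 good cases of known type, then remove variants and add germline calls or artefacts until accuracy falls. Set limits comfortably short of that point, separately for frozen and FFPE, and confirm them on independent cases.

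Ask each hospital for five to ten known cases first, and again after pipeline changes, to expose site effects. If their genomes classify poorly, look for one substitution class inflated across tumour types, especially in single-base repeats. One recurring artefact may cause most of the loss by skewing predictions consistently. Check by removing those calls alone and rescoring, but still require full filtering for real cases.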